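Someone studying bacterial injection would naturally assume that protein shielded from an added protease had been injected into the host cell. However, bacteria taken up whole shield their protein as well. Two cell lines that bind bacteria equally may give different signals, possibly just because one engulfs more.

Someone growing benzene degraders on nitrate would assume that nitrite means benzene is being eaten. In a very dilute mixed culture, it can appear well before that starts, probably made by microbes living on added vitamins. Early degradation is then overestimated.

Both have taken evidence that several processes can supply and treated it as unique to one.

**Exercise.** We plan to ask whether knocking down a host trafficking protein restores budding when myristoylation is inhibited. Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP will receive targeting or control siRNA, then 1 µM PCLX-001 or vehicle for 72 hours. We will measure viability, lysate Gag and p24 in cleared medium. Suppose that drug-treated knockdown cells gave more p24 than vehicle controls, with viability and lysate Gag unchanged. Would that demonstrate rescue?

**Solution.** Again, more than one process can supply the evidence, and the favoured one stands to be overcredited. Supernatant p24 is our shielded protein or nitrite. Budding is the assumed source, and release of free antigen is the counterpart of engulfment or vitamin use. We could announce a rescue in cultures that make no particles.

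The result would not demonstrate it. In cells of this type, the inhibitor alone raises p24 roughly threefold while abolishing detectable particle release, apparently because Gag leaves without assembling. Subtracting the drug-only value won't suffice, since the knockdown might alter that escape too.

Measure particles in all four conditions. Clear the medium at 3,000 g for 10 minutes, pellet through 20% sucrose at about 120,000 g for one hour at 4°C, and blot equal proportions for Gag. Claim rescue only if the knockdown brings back pelleted Gag in the presence of drug.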